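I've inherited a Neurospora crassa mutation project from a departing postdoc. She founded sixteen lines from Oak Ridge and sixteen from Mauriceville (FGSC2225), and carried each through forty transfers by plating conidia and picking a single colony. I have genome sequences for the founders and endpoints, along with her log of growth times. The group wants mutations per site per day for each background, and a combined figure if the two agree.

Mauriceville makes me pause, because it is a natural rid mutant with little repeat-induced point mutation (RIP). In a cross, its genome gains only a few mutations even beside a proficient partner gaining a hundred or so. For a sexual rate, I would establish each parent's competence and keep the deficient genome out of the average.

These lines, though, went from conidium to colony at every transfer and never mated. RIP doesn't operate during vegetative growth, so it gives me no reason to exclude Mauriceville or arrange pilot crosses. The ordinary mutation accumulation analysis is right.

I'll call each endpoint against its own founder, discard preexisting variants, and inspect the reads supporting what remains. For each background, the rate is total new mutations divided by the sum, over lines, of callable sites times days of growth. I'll resample whole lines to get intervals for both rates and their ratio. If they agree, I'll pool the counts and denominators and label the result a vegetative rate under her transfer conditions.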